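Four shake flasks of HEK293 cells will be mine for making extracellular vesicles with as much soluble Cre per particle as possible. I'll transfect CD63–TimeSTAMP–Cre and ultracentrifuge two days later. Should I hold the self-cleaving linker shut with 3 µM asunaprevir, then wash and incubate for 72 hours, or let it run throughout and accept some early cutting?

I'm weighing a partial loss now against a step that has to work later, outside the cell. Preventing an early reaction gains nothing if the isolated product can no longer complete it.

Here the early loss is Cre shed before sorting, and it is tolerable: untreated cells still package free Cre, apparently because the linker cuts slowly. The later step is the one that fails. For reasons still unknown, drug-grown vesicles stay almost completely uncleaved after washing and 72 hours of warmth. I would spend three extra days to get less soluble Cre.

So I'll let the linker run, with no asunaprevir in three flasks and 3 µM in the fourth as an uncleaved standard. I'll harvest at 48 hours and freeze once purified, since waiting adds nothing to either kind. If a blot of equal particle numbers shows too little 38 kDa Cre, my next batch will use the DnaB mini-intein with C1A and S155D.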